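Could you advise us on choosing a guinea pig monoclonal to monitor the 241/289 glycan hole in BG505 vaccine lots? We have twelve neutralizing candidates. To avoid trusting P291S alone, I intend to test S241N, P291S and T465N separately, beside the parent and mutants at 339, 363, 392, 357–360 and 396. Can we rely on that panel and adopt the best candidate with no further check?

Yes, P291S alone can mislead, and your panel will expose antibodies that behave like the known guinea pig C3/V4 lineage. That lineage fails against P291S and your five C3/V4 mutants while still neutralizing S241N. Choosing such a clone would leave you monitoring the wrong surface. However, nobody can yet say how often the panel assigns an epitope correctly, so a release reagent needs a direct check.

Start with duplicate titrations of all twelve, using VRC01 as the control. Troubleshoot any mutant on which its potency moves sharply.

Shortlist clones that lose activity against both S241N and P291S but tolerate most C3/V4 changes, including N339A and the 357–360 change. Set aside those sensitive only to P291S or only to T465N as unassigned. Treat sensitivity at just 357–360 or 396 as C3-region, since it also fits C3/465.

Next, examine the shortlisted Fabs on trimer by negative-stain electron microscopy, because even S241N sensitivity is shared by some fusion-peptide antibodies. Adopt a clone whose neutralization profile and footprint both place it in the hole.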